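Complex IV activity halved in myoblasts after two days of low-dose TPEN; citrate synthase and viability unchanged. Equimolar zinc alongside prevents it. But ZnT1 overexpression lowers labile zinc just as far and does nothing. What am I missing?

My best bet is copper. In oxygenated cultures, TPEN can capture even tightly bound Cu(I) by trapping it as Cu(II). Complex IV needs copper for its catalytic centres, so two days of depletion could impair assembly while sparing mitochondrial mass and viability. ZnT1 overexpression would not be expected to deplete copper in the same way. Occupying TPEN with zinc also blocks copper capture, so you'd see rescue whichever metal matters.

Test this by running vehicle, TPEN, the cell-permeant Cu(I) chelator PSP-2, and PSP-2 preloaded with equimolar Cu(I) together. Titrate both forms for two-day viability first, trying about 1 to 10 µM. If PSP-2 reproduces the defect and loading abolishes that, copper is implicated. Bathocuproine disulfonate, at about 100 to 200 µM, can starve cells of copper over several days, but it stays outside them, so a negative result wouldn't exclude copper.

Meanwhile, treat with TPEN, wash it out, and compare recovery over 24 to 48 hours in plain medium, added copper and added zinc, starting at about 1 to 5 µM of each. Faster recovery with copper would support this explanation. Adding the metal after washout matters, since copper given alongside simply neutralises the chelator.

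Blot the same samples for MT-CO2 (COX2), which usually falls with copper deficiency, and CCS, which usually rises. Keep your electrophoresis samples unboiled if you also probe MT-CO1, as it aggregates. ICP-MS on washed pellets can confirm copper loss, although mitochondrial copper can fall with little change in the total.

The next possibility is that TPEN reaches a zinc pool that ZnT1 spares. ZnT1 exports cytosolic zinc, whereas TPEN enters organelles and can strip proteins, so matching cytosolic signals need not mean matching depletion. If PSP-2 lowers copper without effect, or only zinc restores activity after washout, compare TPEN and ZnT1 with a mitochondrially targeted sensor. Also check that your indicator isn't at its floor in both conditions.

Iron depletion is less likely, but could limit haem supply. Measure complex II and aconitase, since losses there would point towards iron, while an isolated complex IV defect favours copper. Until this is resolved, describe the effect as TPEN-sensitive rather than zinc-dependent.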